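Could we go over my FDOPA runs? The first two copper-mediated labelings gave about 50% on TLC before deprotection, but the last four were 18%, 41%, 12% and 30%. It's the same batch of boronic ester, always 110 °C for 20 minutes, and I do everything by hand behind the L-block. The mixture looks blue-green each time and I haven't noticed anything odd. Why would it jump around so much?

My best bet is that varying amounts of base and water are reaching the reaction from the fluoride drying step. Carbonate deactivates the copper, water encourages protodeboronation, and by hand it's easy to dry and redissolve the residue differently each time. The blue-green colour only tells you that copper(II) is present. Standardize the QMA conditioning, water rinse, eluent volume and drying time. Better still, elute with about 5 mg of potassium triflate and 50 µg of potassium carbonate in 0.55 mL of water, from a cartridge conditioned with triflate.

Next I'd consider air. These reactions generally do better with oxygen present, and a vial capped straight after drying holds mostly nitrogen. Push 10 mL of dry air through the headspace before heating, and keep the vial size constant.

The third candidate is moisture in the copper complex or solvent, which would explain why your first two runs were best. Use fresh anhydrous solvent, keep the complex desiccated, and dissolve it and the ester separately just before use.

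Check the measurement too, because fluoride stuck to the glass never reaches the TLC plate and inflates apparent conversion. Quench consistently, spot in duplicate, and count the vial before and after emptying it.

To separate these in one session, dry one batch of fluoride, redissolve it and split it five ways. Run two vials with fresh reagents and air, one with the old reagents and air, one with fresh reagents under nitrogen, and one like the first pair but with a quarter of the fluoride aliquot. A drop with old reagents or nitrogen identifies that cause, while a gain with the small aliquot points to base or water. If all five are good, suspect the fluoride preparation anyway, since splitting reduces the base per vial.

If the scatter persists, try DMA/n-butanol at 2:1, which tolerates base and moisture better, and check the ester by HPLC for decomposition in storage.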